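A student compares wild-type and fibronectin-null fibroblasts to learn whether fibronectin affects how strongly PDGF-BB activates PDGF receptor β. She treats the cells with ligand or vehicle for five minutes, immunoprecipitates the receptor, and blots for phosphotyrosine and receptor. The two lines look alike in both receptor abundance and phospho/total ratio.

**1. Can she conclude that activation is unaffected?**

She can conclude only that net phosphorylation is similar. PDGF reaches surface receptors, whereas her precipitate includes internal ones. Losing a matrix protein can shift receptor between these pools without changing the total, so fewer accessible receptors, each more strongly activated, could give the same blot.

**2. What should she add?**

She should label parallel, intact cultures with membrane-impermeable biotin, leaving them unstimulated because PDGF drives internalization. After quenching, lysis and streptavidin capture, she blots for the receptor and divides by a stable surface control, such as transferrin receptor, to obtain S. Cytosolic proteins should be absent from the capture.

**3. What should she report?**

Let R be vehicle-subtracted phospho/total. With each quantity relative to the same experiment's wild type, she calculates R/S per replicate, averages, and presents R, S and R/S together. If total receptor, T, differs, she uses R × T/S. This index assumes that phosphorylation scales with the starting surface pool, and it cannot prove direct regulation by fibronectin.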